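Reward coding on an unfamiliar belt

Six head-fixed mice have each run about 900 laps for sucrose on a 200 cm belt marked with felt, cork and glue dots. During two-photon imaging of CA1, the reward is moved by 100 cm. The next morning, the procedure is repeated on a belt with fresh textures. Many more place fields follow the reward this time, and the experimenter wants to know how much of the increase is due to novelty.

Train each mouse on the second belt until it has run 900 laps there too, then repeat the reward move. That belt was both new and second, and training removes only its newness. CA1 can become mostly goal-referenced in a second environment with the same task and stay that way once it is familiar. If the reward-following fraction falls toward its original first-belt value, novelty is supported. If it stays high, the animal's history is implicated. Evidence for persistence is thin, and laboratories disagree for unknown reasons, so let this retest decide for your preparation.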